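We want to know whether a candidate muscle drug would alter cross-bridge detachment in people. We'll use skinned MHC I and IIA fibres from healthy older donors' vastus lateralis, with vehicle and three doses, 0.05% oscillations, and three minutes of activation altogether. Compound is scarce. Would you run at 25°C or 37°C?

The attraction of 25°C rests on a reported tolerance limit, and such limits often describe the handling as much as the tissue. Carried into a milder assay, they can push you away from the conditions you care about. Here, protecting the IIA fibres could misrepresent the drug. Their response to phosphate plus acidosis reverses between your two temperatures, and your compound's effect might shift too.

Choose 37°C. Both types withstand an activation that long, probably because secure ends and tiny movements spare them much of the damage. Expect about 5% exclusions, so little compound will be wasted.

Use all the precautions together. Fix the ends with glutaraldehyde, put fresh T-clips there, and activate once at 15°C. Relax, reset sarcomeres to 2.65 µm, and warm over 1–2 minutes. Hold the amplitude at 0.05%, discard fibres that fit poorly or lose over 10% of their tension, and test 23 per type to keep twenty.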